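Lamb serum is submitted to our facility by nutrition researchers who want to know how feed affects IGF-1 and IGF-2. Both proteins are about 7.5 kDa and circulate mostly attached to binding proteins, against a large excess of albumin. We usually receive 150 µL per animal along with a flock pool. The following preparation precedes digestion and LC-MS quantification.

1. Pipette 50 µL serum into 50 µL pure water. Never substitute PBS or phosphate, because salt makes small proteins insoluble at lower solvent levels, where they sediment with albumin.
2. Add 150 µL acetonitrile and mix. The resulting 60% removes albumin that 50% would leave behind. Acetonitrile also partly denatures proteins, so do not add urea, which may hinder albumin precipitation.
3. Disperse the mixture in an ultrasonic bath for 10 minutes at 20 °C, then pellet it at 12,000 × g for 10 minutes.
4. Transfer and vacuum-dry the liquid, which should contain the small proteins.
5. Before accepting sheep results, screen the pool at five-point intervals from 45% to 70%, since the window may differ by species and target. Run stained gels and separate IGF blots on liquid and pellet. Use the lowest setting that clears albumin and retains both targets, trying extra water if necessary.
6. Compare intact IGF spikes made before and after precipitation, because labelled peptides added later cannot account for protein discarded in the pellet.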